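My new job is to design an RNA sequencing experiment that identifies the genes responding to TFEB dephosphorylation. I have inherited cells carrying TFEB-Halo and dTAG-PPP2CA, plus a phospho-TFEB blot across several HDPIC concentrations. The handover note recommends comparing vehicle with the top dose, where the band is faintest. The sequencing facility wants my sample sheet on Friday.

That comparison could give me genes responding to TFEB loss, because chloroalkane bridges can deplete TFEB-Halo without detectably dephosphorylating it. Before booking anything, I need total TFEB over loading control, phospho over total, and mobility, in matched lines carrying active PPP2CA, inactive H118Q or dTAG alone. If TFEB fades everywhere without shifting, I will rebuild with bromoTAG and try 100 nM BDPIC for two hours, since this non-covalent bridge supports rapid dephosphorylation by the same enzyme. Sequencing waits until I see dephosphorylation that depends on both compound and catalytic activity.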